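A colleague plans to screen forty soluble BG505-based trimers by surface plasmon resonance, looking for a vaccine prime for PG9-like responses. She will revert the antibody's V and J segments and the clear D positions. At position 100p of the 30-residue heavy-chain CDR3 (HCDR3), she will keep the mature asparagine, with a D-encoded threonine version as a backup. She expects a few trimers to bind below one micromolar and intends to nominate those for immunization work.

The main change I recommend is tyrosine at 100p. In unexposed people, it is commoner than either asparagine or threonine in PG9-like loops of this length. Both proposed constructs therefore misrepresent the cells she hopes to prime. Native-like BG505-based trimers can bind partially reverted PG9 in vitro while showing no detectable binding to the repertoire-informed germline, so a signal with a more mature construct can mislead.

She can document the choice as follows.

1. Collect deep heavy-chain repertoires from several unexposed donors, allowing for precursors rarer than one per million sequences.
2. Keep the planned reversions of clearly templated D and J residues.
3. Make an amino acid pattern from the D motif through the HCDR3 end, with the spacing intact and the end anchored. Make 100p a wildcard, and permit germline or mature residues at mutated D positions.
4. Search 30-residue HCDR3s without restricting the V-D junction. If matches are scarce, try adding nearby lengths after checking that their preferences are similar.
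5. Score each clonotype once per donor and express each residue as a fraction of the total.
6. Verify that the leader appears in multiple donors and clonotypes and holds when each donor is removed in turn. Flag sparse or nearly tied counts as uncertain.

This produces a practical screening antibody. It has not been shown to lead to better immunogens, and her proposal should not promise that.

My other concern is the nomination rule. Natural precursors differ at many junction positions, and even a trimer with submicromolar affinity for the inferred germline can fail to bind them detectably. She should express antibodies carrying a diverse selection of the matched natural HCDR3s and run every hit against them.

I support going ahead with the tyrosine construct, with nominations made after that panel has been measured.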